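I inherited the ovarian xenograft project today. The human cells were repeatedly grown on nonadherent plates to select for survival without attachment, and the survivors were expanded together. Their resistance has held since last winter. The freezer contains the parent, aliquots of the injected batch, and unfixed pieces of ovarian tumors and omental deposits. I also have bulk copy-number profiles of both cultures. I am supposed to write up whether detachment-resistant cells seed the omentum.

That claim requires me to know whose descendants are in the deposits. Nobody cloned the survivors, and durable resistance does not establish purity. Parental-like passengers could have built almost everything we harvested, so counting deposits will not answer the question.

I need an inherited difference first. The bulk profiles average over whatever is present, so I will look for separate DNA-content peaks, sort them, and check each for copy number and detachment survival. I will disregard shifts within the peaks' coefficient of variation, roughly 2–4%.

If I find a marker, my central table will list the selected population's percentage in the injected aliquot beside its percentage in each tumor and deposit. Only human tumor nuclei belong in the denominator. Because ploidy can drift, I also want a copy-number feature to support each assignment.

Where I recover only parental-like cells, I cannot credit the resistant population. Nor could I conclude that resistance generally hinders tumor growth from one mixture in one host. Testing its ability alone would take purified, retested cells in separate animals.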